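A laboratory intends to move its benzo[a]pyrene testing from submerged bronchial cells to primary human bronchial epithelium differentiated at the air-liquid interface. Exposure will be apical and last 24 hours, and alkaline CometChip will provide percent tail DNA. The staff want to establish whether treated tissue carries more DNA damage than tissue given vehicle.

Which part of the usual protocol most needs changing?

The repair inhibitors need a fourfold cut. At the air-liquid interface, the familiar 1 mM hydroxyurea with 10 µM AraC increases damage in the vehicle group itself. The basal medium should instead contain 0.25 mM and 2.5 µM for the whole exposure, a combination that adds no cytotoxicity of its own.

Would removing the inhibitors give an even better assay?

No. Controls would read around 10–20% tail DNA, but benzo[a]pyrene would appear inactive even at 1.14 µg/cm². Its adducts become detectable when excision repair is stalled and leaves breaks behind, so the cleaner baseline would come with a false negative.

What should the staff expect, and how should they call a positive?

With the reduced pair, they should expect controls near 20% and a response beginning around 0.57 µg/cm², confirming this by a brief titration if their donor or medium is new. Since background varies between runs, they should call a positive when a noncytotoxic dose clearly exceeds its own inhibitor-matched vehicle control.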